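At 160 °C, thiolate ought to strip the methyl groups from two sulfurs on a pair of linked benzene rings. Yet it can expel a whole sulfur and close a new ring, possibly because that ring is aromatic. The methyl signals vanish from the NMR spectrum either way, so the chemist is satisfied.

Likewise, hydrochloric acid, meant to remove a protecting group from a very electron-rich ring, can exchange the ring's bromine for chlorine, probably by reversing the bromination. Again the NMR pattern looks right. In both cases, a step trusted with one job has done a second. Now try a prediction.

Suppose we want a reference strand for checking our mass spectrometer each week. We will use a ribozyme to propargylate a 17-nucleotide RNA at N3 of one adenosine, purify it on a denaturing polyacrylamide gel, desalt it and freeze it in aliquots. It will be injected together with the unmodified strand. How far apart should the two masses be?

Notice that a freshly altered molecule goes through more handling before we weigh it. If the alteration leaves a reactive spot, that handling can add or remove atoms. Here the alkylated adenine is the susceptible ring, and purification stands in for the thiolate or acid. So the simple answer, 38 Da for propargylation, could have us blaming a healthy instrument.

No analogy gives you the right number, which is 28. Water probably opens the ring to a formamide, at +56.03, but expect it to go further, losing the formyl group to leave an aminoimidazole at +28.03. After gel purification, conversion appears essentially complete for propargyl, though only partial for methyl or allyl. The product still clicks, but its nucleoside is easily missed at 260 nm. So measure unmodified, crude and purified RNA, look for +38.02 in the crude and +28.03 afterwards, and label your aliquots with the purified mass.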